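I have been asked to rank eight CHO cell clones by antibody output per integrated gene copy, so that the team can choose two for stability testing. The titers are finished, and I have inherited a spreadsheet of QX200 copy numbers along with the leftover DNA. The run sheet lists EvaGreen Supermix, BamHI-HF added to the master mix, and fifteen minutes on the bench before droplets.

My denominator worries me. BamHI-HF can be nearly inactive in that mix at room temperature, so intact tandem arrays could count once and flatter those clones. I cannot tell by how much, so I need a gel first. I will give 140 ng of DNA 5.5 U of enzyme in 22 µL of 1× supermix for 15 minutes, on the bench and at 37 °C, with uncut and buffer-digested controls. If only warming reproduces the digested smear, I will recount with that step and check against predigested DNA before ranking anything.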